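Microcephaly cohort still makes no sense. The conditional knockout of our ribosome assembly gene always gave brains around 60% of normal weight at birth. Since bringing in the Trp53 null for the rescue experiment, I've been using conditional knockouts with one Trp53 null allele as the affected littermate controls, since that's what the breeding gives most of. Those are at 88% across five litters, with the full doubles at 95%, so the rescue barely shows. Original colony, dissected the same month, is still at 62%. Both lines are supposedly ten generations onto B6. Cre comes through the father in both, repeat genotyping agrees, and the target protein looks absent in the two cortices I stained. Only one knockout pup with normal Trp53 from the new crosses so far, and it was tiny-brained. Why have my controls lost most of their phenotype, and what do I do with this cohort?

Your controls are most likely already rescued. Losing one Trp53 allele can substantially suppress ribosome biogenesis phenotypes, and your tiny-brained pup fits that, although it is only one animal.

1. Keep the cohort and analyse it as a dosage series, accounting for litter. Treat the original colony as supporting evidence.
2. Breed Trp53 heterozygotes together for all three dosages, or cross one to a Trp53 wild type for half wild-type pups. Aim for six knockouts per genotype, plus Cre-negative siblings.
3. Stain around E12.5 to E14.5 for p53, p21 and cleaved caspase-3, expecting less in heterozygotes. Check target loss then too, since birth staining can miss delayed deletion.

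If Trp53 wild-type knockouts come out near 62%, dosage explains it. If they are also mild, SNP-check the background for an imported modifier.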